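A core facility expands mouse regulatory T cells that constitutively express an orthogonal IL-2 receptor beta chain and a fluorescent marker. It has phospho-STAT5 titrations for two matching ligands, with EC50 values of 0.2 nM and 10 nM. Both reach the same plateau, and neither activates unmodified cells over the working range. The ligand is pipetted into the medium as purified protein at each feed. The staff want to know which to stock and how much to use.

Begin with how ligand meets receptor. When the two are made as one continuously expressed protein, they can engage soon after synthesis. A tight binder might then deplete its own receptor, and soluble potency can give the wrong order. That design calls for screening weak ligands with several linkers.

Here the ligand arrives through the medium, just as it did in the titrations. The receptor is made with no ligand attached, so the measured curves apply in the ordinary way.

For a simple saturating response, the fraction of maximal signal at concentration C is

f = C / (C + EC50).

Rearranging gives

C = EC50 × f / (1 − f).

Reaching 90% of the maximum therefore takes nine times the EC50, which is 1.8 nM for the first ligand and 90 nM for the second. Their plateaus and selectivity match, so the weaker ligand simply requires fifty times as much protein.

Stock the 0.2 nM ligand, start near 2 nM, and adjust the feeding schedule using routine viable cell counts.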